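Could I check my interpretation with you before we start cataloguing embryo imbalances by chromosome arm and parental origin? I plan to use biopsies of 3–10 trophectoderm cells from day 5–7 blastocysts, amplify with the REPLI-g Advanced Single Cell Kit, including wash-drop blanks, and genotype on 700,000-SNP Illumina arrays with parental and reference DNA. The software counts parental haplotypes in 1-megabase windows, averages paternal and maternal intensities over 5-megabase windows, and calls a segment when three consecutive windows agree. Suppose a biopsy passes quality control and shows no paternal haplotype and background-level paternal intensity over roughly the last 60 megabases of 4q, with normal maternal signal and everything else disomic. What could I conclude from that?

What I notice first is that the call rests on missing alleles after multiple displacement amplification of a few cells, so I have to consider allele dropout. But dropout is patchy, acts over much shorter distances and affects either parent's alleles. Sixty megabases covers roughly 14,000 SNPs on your array, with probably a couple of thousand informative ones, across about sixty haplotype windows and twelve intensity windows. Amplification would have to miss the paternal copy throughout that stretch, in every cell, while sparing the maternal copy and the rest of the genome. That isn't credible in a biopsy that passes quality control.

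Could it be maternal uniparental disomy of the segment? That would also remove the paternal haplotype, but maternal intensity should rise towards two copies. Yours is normal, so haplotype and dosage agree on one maternal copy and no paternal copy. With paternal intensity down at background, the loss must also involve all or nearly all of the cells that contributed DNA, since an appreciable normal population would leave some paternal signal.

That tells us whose chromosome is affected, though not when it broke. The deletion could have arrived in the sperm or arisen after fertilization, and a few neighbouring trophectoderm cells can be close relatives, so the inner cell mass may or may not share it. Neither point changes an entry classified by arm and parent.

So yes, you can conclude that the sampled cells carry a terminal deletion of roughly 60 megabases on the paternally inherited chromosome 4. I would catalogue it as a paternal segmental loss of 4q, with no mosaicism evident within the biopsy, and place the breakpoint, to within a few megabases, where the paternal haplotype disappears.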